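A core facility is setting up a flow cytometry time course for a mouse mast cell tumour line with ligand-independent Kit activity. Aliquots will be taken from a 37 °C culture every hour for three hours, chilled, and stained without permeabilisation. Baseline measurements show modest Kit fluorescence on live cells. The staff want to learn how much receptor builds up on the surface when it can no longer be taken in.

Question 1. The standard choice is a clathrin inhibitor alone, which can underestimate the build-up. Why?

Answer. Active Kit apparently moves into a raft-dependent pathway that leads to its degradation within roughly three hours. Receptor keeps leaving the surface, so a flat curve could be mistaken for slow delivery.

Question 2. How should the cultures be treated?

Answer. At time zero, add Pitstop 2 to 50 µM and filipin to 1 µg/mL, inhibiting both pathways for the whole time course. Run a vehicle culture and two single-drug cultures in parallel. Include a viability dye, because filipin can damage membranes.

Question 3. What must be verified before the curve is trusted?

Answer. Kit must be both on the surface and preserved in amount. Surface fluorescence cannot distinguish internalised receptor from destroyed receptor, so blot matching aliquots and divide mature Kit, near 160 kDa, by p85. Look for a drop with Pitstop 2 that the combination restores to the vehicle level. This check is essential in each line, since rescue is sparsely documented and other groups' outcomes are mixed.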